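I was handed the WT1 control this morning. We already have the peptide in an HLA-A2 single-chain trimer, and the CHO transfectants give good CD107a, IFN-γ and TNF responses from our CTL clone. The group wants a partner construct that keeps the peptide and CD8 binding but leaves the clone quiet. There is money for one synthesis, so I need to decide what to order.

My instinct is K66A, but its reputation comes from other peptides, and my clone could respond to whatever recognition remains. It might also reduce surface levels, tether or no tether, leaving me with an active control at the wrong density. I'll order V152E (mature heavy-chain numbering), which can abolish activation where other helix changes fail. It has been tried with very few TCRs, so I'll match high-expressing clones to wild type, coculture for three hours, and require all three readouts to sit at untransfected background.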